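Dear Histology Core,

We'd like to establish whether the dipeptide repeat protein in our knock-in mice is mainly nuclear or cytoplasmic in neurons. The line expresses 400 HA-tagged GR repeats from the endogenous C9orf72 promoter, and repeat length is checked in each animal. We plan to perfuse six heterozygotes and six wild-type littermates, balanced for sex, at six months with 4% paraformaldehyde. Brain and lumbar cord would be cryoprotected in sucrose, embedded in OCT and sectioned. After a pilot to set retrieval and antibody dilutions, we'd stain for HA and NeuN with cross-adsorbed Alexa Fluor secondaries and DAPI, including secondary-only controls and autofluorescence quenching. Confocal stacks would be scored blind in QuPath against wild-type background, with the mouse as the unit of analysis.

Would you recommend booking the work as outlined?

What the microscope records is fluorescence from a secondary antibody, so we should ask what could light up a neuron containing no tagged GR. Lipofuscin is the obvious candidate, especially in motor neurons, and because it is cytoplasmic it could bias the answer. However, the animals are only six months old, quenching is included, and secondary-only sections will show what remains. The HA antibody might also bind an endogenous protein, but wild-type littermates would reveal that pattern in the same compartments. Bleed-through or cross-reaction from NeuN could mimic nuclear signal, but cross-adsorption limits the latter, and both would appear in the wild types too.

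Next we consider what could hide real protein. Expression from the endogenous promoter may be modest, and arginine-rich GR binds RNA and proteins, so fixation could mask it in crowded sites such as nucleoli. We are detecting the tag rather than the repeat itself, though, and the pilot is there to establish retrieval and a usable signal above background. If nothing exceeded the wild types, we would see a detection failure rather than a false location. Repeat contraction could change where the protein goes, but length is checked in every animal.

Could the tag report something other than GR? Cleavage is conceivable, but a small free HA peptide would probably be degraded quickly, and nothing here suggests a stable fragment. Redistribution during processing is also unlikely to dominate, since perfusion crosslinks a protein of this size before freezing or permeabilisation. Finally, cytoplasm lying above a nucleus can look nuclear in a projection, but confocal stacks with DAPI let us separate them. NeuN outlines the cell body well enough for that comparison, although it will not capture distant processes.

I would recommend booking the work as outlined. I am fairly confident that it can show the predominant compartment in neuronal cell bodies, with weak signal being the main remaining risk and one the pilot should expose early.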